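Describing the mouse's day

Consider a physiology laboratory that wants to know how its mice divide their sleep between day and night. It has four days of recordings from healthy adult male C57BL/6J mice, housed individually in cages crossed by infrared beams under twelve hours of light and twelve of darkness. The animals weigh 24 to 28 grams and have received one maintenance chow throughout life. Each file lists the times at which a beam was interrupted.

Records of this kind arise as a moving animal blocks light passing from an emitter to a detector. An exploring mouse produces dense clusters of events, while a sleeping mouse leaves long silences. Waking mice also pause, but usually briefly, so the length of a silence helps to distinguish the two states.

How well it does so depends on the animals. In diet-induced obesity, converting silences into sleep can remove a real excess that EEG would reveal, and modest changes to the threshold do not restore it. Newly changed food can also affect sleep and movement differently. Those situations call for EEG/EMG. The mice described here are of normal weight and have a constant diet, so the conventional conversion applies. About 90% agreement with EEG can be expected.

Begin by removing the acclimation period and any times when the equipment failed or a cage was opened. Next, subtract each event time from the one that follows it, and classify every gap of 40 seconds or longer as sleep. Classify the remaining valid time as wake.

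Then allocate the sleep to two-hour bins measured from lights-on. Always identify gaps before binning, because a boundary could otherwise cut a qualifying gap into two pieces that are each too short. For every bin and each lighting phase, calculate percentage sleep as 100 times the time scored asleep divided by the valid recording time.

Finally, average the days within each animal, subtract its dark-phase percentage from its light-phase percentage, and report the mean paired difference with a confidence interval. Plot the binned values to display the daily rhythm, which in a nocturnal animal should show more sleep in the light. State the threshold in the methods, and note that this estimate covers total sleep without separating REM from non-REM sleep.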